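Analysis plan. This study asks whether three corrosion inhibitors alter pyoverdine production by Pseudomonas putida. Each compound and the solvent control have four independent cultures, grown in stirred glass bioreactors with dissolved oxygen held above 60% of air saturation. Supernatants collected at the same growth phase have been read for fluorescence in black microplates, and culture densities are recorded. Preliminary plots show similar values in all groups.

A hasty report might dismiss these negatives as a microplate artifact. That concern arises when cells grow in wells, where restricted aeration may conceal inhibition. These cells grew with ample measured oxygen, so no flask retest is needed.

We will subtract compound-only blanks, divide fluorescence by culture density, and estimate each treated/control ratio with a 95% confidence interval across independent cultures. An interval wholly within our chosen margin of 0.85 to 1.15 will be reported as showing no substantial effect at the tested dose under these bioreactor conditions.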